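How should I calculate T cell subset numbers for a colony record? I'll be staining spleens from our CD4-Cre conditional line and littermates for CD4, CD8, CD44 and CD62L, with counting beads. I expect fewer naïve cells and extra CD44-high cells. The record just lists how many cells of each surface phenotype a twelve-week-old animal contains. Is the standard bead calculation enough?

Use the standard bead calculation. Divide each gate's events by the bead events, multiply by the number of beads added, and divide by the fraction of the spleen stained.

In lines with this profile, CD44-high cells can be ones that escaped deletion, which matters when someone calls them mutant or infers that memory cells tolerate gene loss. Your record asks only what surface phenotypes the animal contains, and a cell belongs in that tally whichever allele it carries. Enter the numbers per spleen under their marker names, such as CD8+CD62L−CD44+, beside the littermate values.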